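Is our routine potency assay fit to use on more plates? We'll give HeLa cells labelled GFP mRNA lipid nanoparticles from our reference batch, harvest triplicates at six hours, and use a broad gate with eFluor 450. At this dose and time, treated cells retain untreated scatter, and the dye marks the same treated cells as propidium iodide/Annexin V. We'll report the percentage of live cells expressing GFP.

A percentage of live cells is vulnerable whenever a treatment causes injury that the viability test overlooks, because the missed cells count as non-responders. Lipid nanoparticles can do this, producing particle-laden, barely expressing cells with low forward scatter, about half of which may pass eFluor 450.

For that to bias your assay, there must be damaged cells that the dye leaves behind. Your scatter doesn't shift, and the dye agrees with the stains that detect this damage. That agreement is on particle-treated cells under the very conditions you will use, so ordinary gating suffices.

Run the plates as planned. Exclude debris, doublets and dye-positive cells, set the GFP threshold on untreated wells, and report the mean and spread of your triplicates.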